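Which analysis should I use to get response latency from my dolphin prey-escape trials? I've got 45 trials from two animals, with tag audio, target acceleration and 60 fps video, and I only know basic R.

I'd use a threshold analysis on click intervals, giving one latency per trial. Base R is enough.

1. Synchronise the records, extract click times, check them by eye, and get intervals with diff().
2. Plot successive clicks' echo envelopes side by side with image(). Set time zero where target range stops falling and starts rising, or at the first abrupt slope change if it never reverses. Use acceleration for pull strength, since a slack line tightening can register before the echo changes, inflating latency.
3. Take the preceding 200 ms as baseline. Response onset is the first of three consecutive intervals more than three standard deviations from its mean.
4. Run the same rule on stretches without target movement to check for false alarms.
5. Report each dolphin's median, interquartile range and number of nonresponses separately, since two animals can't support population claims.

If baselines slope, fit a breakpoint with the segmented package instead. Keep the video for screening trials and confirming body movements, as its frames are 17 ms apart.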